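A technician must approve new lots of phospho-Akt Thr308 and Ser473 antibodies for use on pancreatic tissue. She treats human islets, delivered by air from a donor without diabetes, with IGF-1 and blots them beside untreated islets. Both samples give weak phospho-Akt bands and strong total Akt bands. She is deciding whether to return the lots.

**Does this blot condemn the antibodies?**
No. Such islets often resist IGF-1, partly because chronic mTOR/S6K1 feedback on IRS proteins disconnects the receptor from Akt.

**What would make a fairer test sample?**
She should lower mTOR activity by giving MSDC-0160 (trying 10, 20 and 50 µM) with 100 ng/mL IGF-1 for 90 minutes.

**How will she know it worked?**
Because results are inconsistent across laboratories, she should check with trusted antibodies that phospho-Akt/total Akt at both sites exceeds the vehicle and IGF-1-only values.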